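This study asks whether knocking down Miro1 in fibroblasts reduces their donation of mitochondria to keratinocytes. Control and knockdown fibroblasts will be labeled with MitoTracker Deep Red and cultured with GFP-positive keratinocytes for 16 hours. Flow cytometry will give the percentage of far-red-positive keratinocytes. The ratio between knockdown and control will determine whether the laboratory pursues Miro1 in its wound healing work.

Only runs whose donors completed a day-long washout will enter the analysis. Recently stained fibroblasts release dye despite rinsing, and the resulting keratinocyte staining in both arms could conceal a real knockdown effect.

Attached donors will receive 100 nM dye for 20 minutes at 37°C, a PBS rinse and five medium washes. Both arms will then rest for 24 hours in dye-free medium before harvest, two pellet washes and mixing at 1:1.

Each arm of each run will include a 16-hour control with donors separated by a 0.4 µm insert. Background is defined as that control's positive percentage minus the unstained-donor value. Acceptance requires background near zero, no shift in recipient median fluorescence and comparably bright donors. Because support for this interval is limited to microscopy in few cell types, a pilot will compare 1, 6, 16 and 24 hours on our cytometer.

We will report the knockdown-to-control ratio across independent runs with its confidence interval. Since dye may also cross contacts, conclusions will require confocal evidence of internal organelles and confirmation with a mitochondrially targeted fluorescent protein.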